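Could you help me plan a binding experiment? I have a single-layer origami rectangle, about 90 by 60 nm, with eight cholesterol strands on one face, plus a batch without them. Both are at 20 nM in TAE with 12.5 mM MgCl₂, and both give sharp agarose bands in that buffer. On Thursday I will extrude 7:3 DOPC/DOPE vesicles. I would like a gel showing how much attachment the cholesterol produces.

Change your buffers before you extrude. Magnesium can hold even your plain rectangles on these vesicles, inflating the apparent anchoring. Spiking in NaCl is not dependable, because samples meet the tank buffer as soon as you load them.

1. Move both batches into 50 mM HEPES, 500 mM NaCl, pH 7.6, using five 400 µL washes on a prerinsed 100 kDa filter (1,500 × g, about two minutes each).
2. Image them by AFM to confirm that they survived.
3. Make Thursday's vesicles in that same solution.
4. Give 3 nM cholesterol rectangles an hour at room temperature with 0, 10, 25, 50, 250 and 500 µM lipid. Set up plain rectangles at both extremes.
5. Use magnesium-free 0.5× TAE for both the 1.5% gel and the tank. Run for 90 minutes at 65 V in an ice-water bath.
6. Divide each free band by its no-lipid value and subtract from one.

This has not worked equally well for everyone, so look for an unmoved plain band and a defined, progressively shifting cholesterol band before quoting bound fractions.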